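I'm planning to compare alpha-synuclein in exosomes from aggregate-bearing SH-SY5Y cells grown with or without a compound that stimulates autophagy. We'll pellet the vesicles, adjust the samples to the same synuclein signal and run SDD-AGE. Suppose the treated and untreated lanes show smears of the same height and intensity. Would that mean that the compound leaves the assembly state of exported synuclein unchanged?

Those smears arise after SDS has dissolved the vesicles, and they consist only of assemblies that withstand the detergent. Matching lanes would therefore mean that the SDS-resistant material looks similar, leaving the wider question open.

For Sup35 NM in pelleted N2a exosomes, preparations that match by SDD-AGE can look very different after cross-linking, with one rich in monomer and small oligomers and another in larger multimers. For your protein and cells this is a risk to check, and the dose below is a starting point.

1. Prepare exosomes from cells containing only soluble synuclein, along with your two test preparations. Soluble-only NM exosomes give a diffuse cross-linked smear although their lysate shows no multimers, so a lysate cannot stand in for this control.

2. Match the samples for synuclein, and measure total protein too.

3. Before any detergent, mix 10 µL of vesicles with 5 µL of 0.015% glutaraldehyde, giving 0.005%. Incubate for 15 minutes at 37°C.

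4. Stop with 1 µL of 1 M Tris-HCl, pH 8, then run SDS-PAGE and blot. Compare monomer, small oligomers and larger multimers qualitatively against the control. Do not count a smear alone as aggregation.

5. Equalize total protein with synuclein-free vesicles, and repeat at 0.005% and at one lower and one higher dose. Target-matched samples can be severalfold apart in total protein, and the excess may consume glutaraldehyde and leave shorter ladders.

6. Sonicate another aliquot before cross-linking. This addresses tight packing inside vesicles, which adding other vesicles cannot change.

If treated and untreated patterns converge at equal total protein, that points to cross-linking efficiency. If a difference survives both checks, it supports an effect of the compound on assembly state. Report no detectable change if the samples agree by both SDD-AGE and cross-linking.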